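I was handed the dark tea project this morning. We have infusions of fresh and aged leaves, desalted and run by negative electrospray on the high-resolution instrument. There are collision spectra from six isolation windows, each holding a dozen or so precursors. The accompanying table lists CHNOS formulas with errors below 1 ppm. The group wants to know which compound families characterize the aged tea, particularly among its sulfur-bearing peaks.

Most people would start by annotating every fragment as a subformula of a listed precursor and dropping the rest. If I do that, the result can only agree with the table. At m/z 300 and resolving power 300,000, compositions about 1 mDa apart blend together. A well-shaped CHOS peak could therefore include an ion with P, Cl or F, and tea leaves contain all three elements. I need to let the fragments disagree.

I will retain the unassigned peaks and correct the mass scale using CO₂ and H₂O losses. Then I need a broad loss library, preferably thousands of entries from negative-mode references, each with a formula and associated classes. It must cover phosphorus and halogens, including HCl at 35.9767 Da and HF at 20.0062 Da. For all singly charged pairs in a window, I will compute Δm = precursor m/z − product m/z from observed masses. My starting tolerance is ±0.2 mDa, to be tuned against our standards.

The essential output is two columns per precursor, compatible matches and contradictory matches, saved before any filter runs. I expect sulfur losses to gather mainly on CHOS ions and nitrogen losses on CHNO ions. To see what coincidence produces, I will rerun with decoys and with tighter and looser tolerances. Nearly intact precursors should attract few hits.

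Repeated P, Cl or F hits above that background earn a peak a flag and a fresh assignment with those elements allowed. I will then request higher resolution or look for ³⁷Cl at +1.9970 Da, roughly 32% per chlorine. A ³⁴S partner would not clear the peak, because a real sulfur compound can have company.

Only consistent precursors get a profile of putative class proportions. I will discount the uninformative water and CO₂ losses and compare fresh with aged tea at similar intensities, because match counts grow with signal.

The approach has had little testing, and I cannot assume it transfers to tea, so I will check it with a spiked infusion. Hits will not establish structures or parentage, and faint or stubborn precursors stay undecided.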